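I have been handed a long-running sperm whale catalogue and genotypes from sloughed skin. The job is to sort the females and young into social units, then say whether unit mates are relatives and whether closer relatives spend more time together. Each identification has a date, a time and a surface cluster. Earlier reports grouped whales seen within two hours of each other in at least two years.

These records build up as a boat follows whales and photographs whoever surfaces, season after season. Each season can add links under the old rule, but none can remove them. I could therefore inherit a "unit" made of two that gradually joined, and if they are unrelated, pooling will dilute within-unit relatedness. Matrilines that are often apart could also strengthen the correlation between kinship and association. Neither case need leave a lone bridging link for me to spot.

So my first list will be provisional and made without genotypes. For every well-covered year I will compute 2x/(a+b), where x is a pair's days in one cluster and a and b are the days each was identified. I will split those networks by eigenvector modularity, reading about 0.3 upwards as likely structure, and tabulate the subsets' days together and apart.

If they progress to nearly permanent company, I will preserve the original units and log when they joined. If they come and go, I will label modules inside one unit. There is little evidence for where that line falls, so my kinship permutations will use both versions.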